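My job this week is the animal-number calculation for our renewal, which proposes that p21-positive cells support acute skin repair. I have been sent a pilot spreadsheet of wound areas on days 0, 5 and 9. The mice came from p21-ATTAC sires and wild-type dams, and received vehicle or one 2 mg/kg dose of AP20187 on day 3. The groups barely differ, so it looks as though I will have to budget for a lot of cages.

A gap between closure curves reflects how many cells were killed, and when, as well as how much they matter. These pilot carriers were heterozygous, so they probably had too little caspase for one injection. More mice would not repair that. The pilot also missed the likely window, since p21 is translated from stored message about 90 minutes after injury and the cells act early.

I need a new effect estimate. I will request homozygotes, verified with an inserted-versus-empty-locus assay, given drug or vehicle just before wounding. A homozygous cohort on the old schedule will help separate timing from copy number. The endpoint will be each mouse's mean area over days 1–3, relative to day 0.

For 80% power at a two-sided 5% level, I need roughly 16 × (SD/difference)² mice per group. With heterozygous parents, I multiply the total by four to budget pups.

Reports are sparse and inconsistent across labs, so I will trust the estimate only after seeing fewer dermal cells staining for p21 protein at 24 hours.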